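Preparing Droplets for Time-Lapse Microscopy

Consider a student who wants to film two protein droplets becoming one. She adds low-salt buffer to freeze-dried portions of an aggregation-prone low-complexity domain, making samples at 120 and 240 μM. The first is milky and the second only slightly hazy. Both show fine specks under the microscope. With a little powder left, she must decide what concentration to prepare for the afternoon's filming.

Such samples can arise when a sticky domain condenses into tiny droplets that stop growing. More protein can then mean smaller droplets and weaker scattering, so slight haze does not establish nearness to saturation.

The student should dilute the stronger sample twofold with identical buffer and watch for several minutes. Larger droplets or increased cloudiness would support this interpretation, although the mechanism remains unproven. She should then prepare twofold steps upward from the lowest concentration that forms droplets, matching pH and age, and film where contacts merge most readily. That window is likely to be narrow and at modest concentration.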